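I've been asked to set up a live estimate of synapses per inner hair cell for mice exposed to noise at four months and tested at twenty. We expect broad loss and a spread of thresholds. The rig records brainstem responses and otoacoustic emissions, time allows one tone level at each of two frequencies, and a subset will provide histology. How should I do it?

With sensitivity differing between subjects, my instinct is to use a stimulus big enough to swamp the differences. But overwhelming a nuisance can also weaken the signal that I want. A loud tone may enlist remote cochlear regions, or be less affected by missing fibers. Whatever the reason, choosing 80 dB SPL would cost me about half a synapse in accuracy.

For this kind of loss, wave 1 amplitude at 60 dB SPL is a better predictor than either the 80 dB amplitude or a growth slope, even when outer hair cell health varies. I'll start there, try the worst ears first, and add sweeps before adding decibels. Then I'll regress counts on amplitude at matching frequencies, with emissions as an optional covariate. In cross-validation grouped by mouse, the fit must beat both intercept-only and emissions-only models.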